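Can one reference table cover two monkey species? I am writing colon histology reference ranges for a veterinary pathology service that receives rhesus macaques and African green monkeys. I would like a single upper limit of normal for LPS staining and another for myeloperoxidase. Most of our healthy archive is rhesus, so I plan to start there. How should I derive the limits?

Start with a column for each species. Uninfected rhesus are reported to stain lightly, but healthy adult male green monkeys can overlap with some chronically SIV-infected rhesus while having largely intact epithelium and virtually clean axillary nodes. That is known for one captive population, and your archive can show whether it holds for yours.

Stain uninfected colon from both species beside known damaged colon in a single run with negative controls. Image everything identically and score it blind, taking each animal's mean percent positive lamina propria area from 9–12 random fields at 200×. A common limit may be usable if both baselines are similarly low and far beneath the damaged tissue. If they differ, or either overlaps it, the columns stay separate.

Tell users to interpret a departure from the range alongside claudin-3 gaps in the epithelium and LPS-core and E. coli staining in colon and axillary node. A diagnosis need not have all three kinds of evidence. Draft two sets of ranges, and begin collecting healthy green monkey blocks now.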